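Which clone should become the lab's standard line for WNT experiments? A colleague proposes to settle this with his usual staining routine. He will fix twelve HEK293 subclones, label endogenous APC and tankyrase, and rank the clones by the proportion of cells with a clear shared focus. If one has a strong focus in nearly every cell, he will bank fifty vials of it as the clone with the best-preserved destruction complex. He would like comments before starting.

**Review.** This ranking risks rewarding a viral effect. HEK293 cells express adenoviral E1B-55k, which concentrates APC, tankyrase, AXIN1 and DVL2 in large perinuclear bodies without any transfection. A strong focus is thus no assurance of a native complex, although its position alone does not condemn it either.

Staining patterns differ from lab to lab, so he should add an E1B-55k antibody and score overlap in about 100 cells per clone. He should expect it to label the big foci.

Dependence needs its own test. Shortlisted clones should receive 40 nM E1B-55k or control siRNA, fresh medium at 24 hours, and fixation at 72 hours, with depletion verified by immunoblot. Roughly three in four spherical bodies should go. Knockdown also about halves Wnt3A-driven reporter induction, but he should not call that restored normal signaling, since E1B-55k may influence signaling separately.

I recommend dropping focus frequency as the criterion. He should bank the clone whose staining after knockdown best matches an unrelated E1B-55k-free line, and bank that line alongside it for confirming localization results.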